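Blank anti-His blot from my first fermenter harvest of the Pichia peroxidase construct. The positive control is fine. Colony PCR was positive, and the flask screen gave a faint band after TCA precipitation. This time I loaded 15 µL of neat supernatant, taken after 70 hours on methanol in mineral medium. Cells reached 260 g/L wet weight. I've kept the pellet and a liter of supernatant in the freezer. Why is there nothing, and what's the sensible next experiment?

Most likely there is too little to see in 15 µL. Your flask band was faint even after concentration, so higher biomass may still leave you below detection.

Run one blot with neat supernatant, TCA precipitate from 1 mL, cell lysate and any remaining flask sample. Wash the precipitate twice with cold acetone. Also precipitate supernatant spiked with your positive control to check recovery. Mix the thawed broth well before sampling, because mineral sediment can carry protein down.

Alongside, assay desalted supernatant with ABTS and peroxide, using a boiled blank since trace metals can give background.

1. A band only after concentration means low secretion. Dialyze 100 mL and capture on nickel, removing the salts before raising the pH to avoid phosphate precipitation. Try PNGase F too, as glycosylation can smear a weak band away.

2. Activity without a band suggests a clipped tag. Purify by ion exchange, following activity, and next time induce at pH 6 and 22 to 25 °C, sampling daily.

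3. Signal only in the cells points to poor folding or secretion. Try cooler induction, hemin supplementation or another signal peptide.

4. Nothing anywhere suggests poor induction or a weak clone. Check the oxygen and feed logs for methanol consumption. If those look normal, screen more clones, since colony PCR only shows the gene is present.

A harvest sample alone cannot exclude complete degradation, so sample early and often next run, looking for a band that appears and then vanishes. If your basal salts were diluted to around one fifth, also include about 5 g/L ammonium chloride from the start, even with ammonia controlling pH, since the small nitrogen reserve may trigger sudden proteolysis.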